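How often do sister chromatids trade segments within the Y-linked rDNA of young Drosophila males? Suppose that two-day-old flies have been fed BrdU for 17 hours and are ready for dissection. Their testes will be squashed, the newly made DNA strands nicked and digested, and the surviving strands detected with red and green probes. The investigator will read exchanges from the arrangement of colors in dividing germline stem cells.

Fix these testes for 4–5 minutes in 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water, which gives **13% acetic acid/4% formaldehyde**. The colors are informative only if BrdU determines which strand is lost. The customary 45% acid fixative can defeat that requirement within the same few minutes, apparently by creating breaks that open either strand to digestion. Misplaced color may then create or obscure apparent exchanges.

This concentration is a working choice and has not been shown to be optimal. Verify that identically processed males given no BrdU show virtually no signal.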